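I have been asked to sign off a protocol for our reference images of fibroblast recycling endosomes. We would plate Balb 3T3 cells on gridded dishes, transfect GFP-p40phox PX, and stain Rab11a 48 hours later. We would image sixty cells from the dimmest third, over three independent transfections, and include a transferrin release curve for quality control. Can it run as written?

All sixty cells would contain the same foreign binding protein. If a labelling tool alters the cells it labels, repetition only makes the altered form more convincing. I remember that a genetic line used to mark fly neurons can show shortened branches in brain after brain, possibly because it harms those neurons. It takes an independent label to expose the discrepancy.

Our shared ingredient is PX, which sequesters the PI3P that early endosomes need to feed the recycling compartment. Our reference set would show too little central Rab11a, and anyone using it would learn that these cells normally keep Rab11a at the periphery.

So it can't run yet. In these fibroblasts, two days of PX expression works like Vps34 inhibition and abolishes the pericentriolar compartment. Both our safeguards could pass regardless: release continues at its normal rate, and central transferrin accumulation is lost at lower expression too.

I'll take the reference stacks from probe-free cells, fixed and stained for EEA1, Rab11a and γ-tubulin. About half the Rab11a should be juxtanuclear. If anyone still wants PX images, I'll add untransfected, GFP-only and non-binding R57Q controls, then plot the juxtanuclear fraction against probe intensity to see whether any level matches them.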